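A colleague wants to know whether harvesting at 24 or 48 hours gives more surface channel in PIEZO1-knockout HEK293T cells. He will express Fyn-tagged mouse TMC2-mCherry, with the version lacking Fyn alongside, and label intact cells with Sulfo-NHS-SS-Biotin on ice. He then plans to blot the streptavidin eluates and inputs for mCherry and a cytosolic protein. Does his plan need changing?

The plan is sound. Surface biotinylation is known to mislead in this cell line with Fyn-tagged mouse TMC1, which gives little signal although imaging, membrane isolation and currents all put it at the surface. A weak band from that protein needs to be followed up by quantified imaging against a retained control and by fractionation.

His channel, however, is mouse TMC2. The Fyn-tagged mCherry fusion labels well with this very reagent in these cells, so the pulldown is a suitable measure and those additional experiments are unnecessary for choosing a harvest time.

His controls cover the ordinary concerns. The version without Fyn provides the baseline for retained protein, and the cytosolic protein will reveal labeling inside damaged cells. He should quench before lysis, load matched amounts, keep exposures within the linear range and repeat with independent transfections. The inputs will show whether any gain simply follows total expression.

He should run the experiment as written and choose the time that gives more biotinylated TMC2 above the control.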